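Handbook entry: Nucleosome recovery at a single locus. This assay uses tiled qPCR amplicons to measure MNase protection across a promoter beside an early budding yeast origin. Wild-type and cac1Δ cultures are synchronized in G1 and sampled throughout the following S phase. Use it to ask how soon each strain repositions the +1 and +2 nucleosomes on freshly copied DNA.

1. Leave EdU out of both cultures. Release into 50 μM suits wild type but can activate the checkpoint and badly hinder replication in cac1Δ. That stress precedes any readout, so qPCR inherits it just as sequencing would, even with later harvests.
2. Grow both strains on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. This marks DNA without altering its chemistry.
3. Apply alpha factor for 90 minutes in heavy medium, then 60 in light medium, so that new strands draw on light precursors.
4. Release into light medium at 23°C, fixing from about 33 to 80 minutes to span replication.
5. Digest with MNase and band the purified DNA in CsCl (1.4 g per gram of Tris-EDTA), because copied heavy-light fragments are less dense than uncopied heavy-heavy ones.
6. Dialyse away the salt and amplify both pools, giving each digest its own unreplicated reference.

Expect roughly sixfold enrichment and no DNA younger than about five minutes. Evidence for the EdU sensitivity is qualitative, so check S-phase progression and checkpoint activation with and without label before trying a lower dose.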